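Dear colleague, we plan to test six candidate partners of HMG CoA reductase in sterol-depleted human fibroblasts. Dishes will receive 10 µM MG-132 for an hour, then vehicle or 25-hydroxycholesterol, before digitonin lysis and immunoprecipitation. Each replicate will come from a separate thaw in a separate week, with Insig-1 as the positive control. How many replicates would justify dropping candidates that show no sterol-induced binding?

The usual concern is whether replicates are independent, and your separate thaws take care of that. I am more interested in the drug that all the cells receive to make the measurement easier. Such a treatment can move the biology in every group, and repetition then gives a precise account of the altered state. In mice with degenerating retinas, for example, urethane anaesthesia slows the retina's spontaneous rhythm for unknown reasons, and recording more mice under urethane would only confirm the wrong frequency.

Your shared treatment is MG-132. In these fibroblasts it protects reductase and increases associated Insig-1, yet reduces association with UBIAD1, a real partner. The evidence is slight, and we don't know how many proteins respond this way. Still, a candidate could fail every week while your positive control excels. Dosing both arms is no protection, because the sterol-induced difference may itself shrink.

No number of these replicates would justify dropping a candidate, so spend them on inhibitor-free cells. After 16 hours of depletion, apply vehicle or 1 µg/ml 25-hydroxycholesterol for 45 minutes, adding dishes if bait is scarce. Confirm that both Insig-1 and UBIAD1 rise with sterol. Divide background-subtracted partner signal by precipitated reductase, and use the scatter of that ratio in a pilot to set your replicate number. Add the two MG-132 arms only if you can afford four, and keep any candidate that has been tested only with the drug on your list until you have retested it.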